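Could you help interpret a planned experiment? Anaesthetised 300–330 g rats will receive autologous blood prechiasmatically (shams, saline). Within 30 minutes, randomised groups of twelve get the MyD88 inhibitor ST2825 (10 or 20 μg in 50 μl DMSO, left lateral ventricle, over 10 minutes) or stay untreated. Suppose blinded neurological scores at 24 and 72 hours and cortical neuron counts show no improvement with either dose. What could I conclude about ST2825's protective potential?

Your treated rats differ from the untreated ones by the drug, a ventricular puncture and 50 μl of DMSO, so the size of that vehicle dose matters. A rat has roughly 300 μl of cerebrospinal fluid, with perhaps 10–20 μl in one lateral ventricle. You would deliver several ventricular volumes at 5 μl per minute, about twice the rate of fluid production, just after the haemorrhage has raised intracranial pressure and begun to obstruct drainage.

Taking the DMSO as neat, that is about 55 mg, or 0.7 mmol. Mixed through all the cerebrospinal fluid, it would be roughly 15%, or 2 M. Even spread through a 2 g brain it would be around 2–3%, whereas cultured neurons are usually kept below about 0.1–0.5%. Clearance will lower these figures, but tissue beside the ventricle will first meet nearly undiluted solvent. Membrane damage, haemolysis and osmotic injury are therefore likely, and could readily offset a moderate benefit. DMSO can also be protective at lower exposures, but injury is more plausible here. Both dose groups receive the same volume, so their agreement doesn't exclude this.

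Drug exposure is a smaller concern. Your doses are roughly 17 and 34 nmol, or about 10–20 μM if distributed throughout the brain, which is a plausible active range. Precipitation on dilution and fluid turnover over a few hours could leave the cortex with less, however.

You could conclude only that this drug, solvent and injection together did no better than no treatment. You could not conclude that ST2825 lacks protective potential, because vehicle injury could well have masked it. Reduce the volume to about 2–5 μl with as little DMSO as solubility allows, add a haemorrhage group receiving the identical vehicle injection, and confirm reduced cortical MyD88 signalling, such as NF-κB activation. A null result against that control would be informative.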